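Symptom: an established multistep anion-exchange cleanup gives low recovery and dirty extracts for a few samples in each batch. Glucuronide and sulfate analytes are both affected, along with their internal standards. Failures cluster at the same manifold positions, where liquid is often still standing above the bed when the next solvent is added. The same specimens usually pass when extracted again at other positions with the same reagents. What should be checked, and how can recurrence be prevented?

The likeliest cause is restricted flow at those positions. Adding solvent onto standing liquid mixes the steps, so washing and elution both suffer, affecting analytes and internal standards alike.

Check for blocked or partly closed stopcocks and needles first, then leaking fittings or lid seals. Time equal volumes of water through fresh cartridges at good and bad positions, then swap their valves and needles. If the fault follows the parts, clean or replace them. If it stays, inspect the port and gasket, and cap that position until repaired.

To prevent recurrence, require every cartridge to drain to the top frit before the next addition, and finish any drying step before elution. Close faster positions while slower ones catch up, rinse the valves after each batch, and track internal standard area by position.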